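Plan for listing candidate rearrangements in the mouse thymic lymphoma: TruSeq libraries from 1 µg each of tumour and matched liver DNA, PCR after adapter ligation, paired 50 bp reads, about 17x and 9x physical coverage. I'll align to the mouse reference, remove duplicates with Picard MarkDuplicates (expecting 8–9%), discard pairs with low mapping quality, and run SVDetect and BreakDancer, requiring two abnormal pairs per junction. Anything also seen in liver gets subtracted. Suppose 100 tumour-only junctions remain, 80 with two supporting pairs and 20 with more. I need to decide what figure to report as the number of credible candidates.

The obvious figure is 100, since each junction has two apparently independent pairs after duplicate removal. But Picard identifies duplicates by matching end coordinates, so a PCR copy shifted by a base or two can survive, letting one ligation chimera support itself twice.

This need only happen rarely. As a rough illustration, 150 million pairs with 0.5% chimeras and 8% duplication give 60,000 copied chimeras, and one escape per thousand would make 60 false junctions. Liver subtraction cannot remove them, because each library has its own chimeras. Meanwhile, a clonal heterozygous junction should average about eight pairs and have exactly two only around 1% of the time, so the 80 are mostly artefacts or, possibly, subclonal events.

I should collapse pairs whose ends both match within a few bases, reapply the threshold, and test survivors by junction PCR in both tissues, which also exposes inherited variants missed in liver. For now, I will report about 20 credible but unvalidated candidates and list the 80 separately as low confidence.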